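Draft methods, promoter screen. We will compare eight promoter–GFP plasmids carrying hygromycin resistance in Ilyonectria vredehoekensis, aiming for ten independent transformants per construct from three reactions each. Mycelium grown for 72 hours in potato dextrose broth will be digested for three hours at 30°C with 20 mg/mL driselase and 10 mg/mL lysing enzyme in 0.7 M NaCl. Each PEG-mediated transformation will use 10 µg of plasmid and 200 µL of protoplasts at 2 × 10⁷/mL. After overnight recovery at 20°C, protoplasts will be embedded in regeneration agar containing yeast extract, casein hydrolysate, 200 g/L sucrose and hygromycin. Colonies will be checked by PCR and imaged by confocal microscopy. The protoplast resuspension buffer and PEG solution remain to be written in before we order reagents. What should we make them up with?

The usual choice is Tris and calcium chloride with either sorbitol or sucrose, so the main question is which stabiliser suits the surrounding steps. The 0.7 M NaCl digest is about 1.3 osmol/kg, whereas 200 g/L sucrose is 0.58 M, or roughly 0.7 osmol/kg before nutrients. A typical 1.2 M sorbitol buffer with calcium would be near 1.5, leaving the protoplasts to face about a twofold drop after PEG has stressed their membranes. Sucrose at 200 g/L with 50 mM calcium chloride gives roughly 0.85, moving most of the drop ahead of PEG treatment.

Those figures bear on whether protoplasts burst, but the experiment needs them to take up DNA. Choosing by osmotic strength assumes that the identity of the sugar is otherwise irrelevant, and nothing in the draft tests that. Ten transformants from three reactions requires three or four per reaction, so a poor buffer could sink the screen while leaving plenty of living cells.

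No calculation identifies the right sugar. It has been found experimentally in this species that sorbitol and sucrose give about one transformant per reaction, whereas mannitol can give a few dozen. Mannitol and sorbitol have the same molar mass, so osmotic strength does not explain the difference, and the mechanism is unknown.

The resuspension buffer should be 200 g/L mannitol, 50 mM Tris-HCl at pH 8.0 and 50 mM CaCl₂. The PEG solution should be 40% PEG 4000 in that buffer, using 1 mL per reaction. Mannitol is near saturation at this strength, so it needs warming to dissolve and watching for crystals. The sucrose agar can stay, since sucrose supports regeneration well. The evidence for mannitol is narrow and may not hold for every isolate, so one construct should be run in triplicate and its transformants counted before the remaining 21 reactions are committed.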